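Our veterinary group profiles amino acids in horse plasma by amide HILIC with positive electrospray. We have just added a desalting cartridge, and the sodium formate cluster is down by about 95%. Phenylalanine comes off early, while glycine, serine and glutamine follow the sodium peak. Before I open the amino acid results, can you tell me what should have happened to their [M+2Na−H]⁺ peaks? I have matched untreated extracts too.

Expect larger adducts for glycine, serine and glutamine, and a smaller one for phenylalanine. Assuming that all will shrink overlooks sodium's suppression of ionization. Area follows recovery × ionization efficiency × adduct fraction, and for polar compounds trailing sodium, restored efficiency probably outweighs the lower fraction. Residual sodium still supplies adducts. Support for this is slim, so test it in your horses. Overlay m/z 226.95 to confirm elution order, then divide each desalted adduct area by its untreated match. Ratios above one do not mean the cartridge failed.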